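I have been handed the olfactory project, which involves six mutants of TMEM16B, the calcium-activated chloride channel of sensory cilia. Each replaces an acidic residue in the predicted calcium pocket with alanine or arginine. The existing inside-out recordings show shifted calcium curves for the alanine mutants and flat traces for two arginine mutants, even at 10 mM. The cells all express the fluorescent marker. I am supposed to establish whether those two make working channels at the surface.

Those flat traces cannot settle it, because calcium relies on the very residues we changed. Strontium prefers the same oxygen ligands and will probably fail with it. I need whichever activator loses the least potency in the mutants, however poor it looks on wildtype.

Cadmium is my leading candidate. On wildtype TMEM16A it is about a thousandfold weaker than calcium, yet millimolar amounts open mutants that calcium cannot, without any introduced cysteine. I cannot assume that this carries over to TMEM16B, and cadmium blocks some channels, so screening comes first.

1. I will compare chemically different ions, including calcium, strontium and cadmium, on wildtype and the worst mutants at +60 mV.
2. I will make CdCl₂ solutions from 10 µM to 10 mM in 140 mM NaCl and 10 mM HEPES at pH 7.2, leaving out EGTA and other chelators. Stopping at 100 µM could miss the response entirely. The used solutions go into toxic waste.
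3. I will fit I = Imax/[1 + (EC50/c)^h], with c as concentration and h as the Hill coefficient. A curve without a plateau gives me only a lower bound on the EC50.
4. If cadmium holds up best, each patch will get its calcium series first and about 10 mM cadmium last.
5. I will check that the current washes out and that untransfected patches lack it.

If a calcium-silent patch responds to cadmium, I can say that channels reached the surface and can open, but that their calcium activation is impaired. I cannot call the site intact or treat that current as maximal, since 10 mM may not saturate. If neither ion works, the question stays open, especially if the patch has had time to run down.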